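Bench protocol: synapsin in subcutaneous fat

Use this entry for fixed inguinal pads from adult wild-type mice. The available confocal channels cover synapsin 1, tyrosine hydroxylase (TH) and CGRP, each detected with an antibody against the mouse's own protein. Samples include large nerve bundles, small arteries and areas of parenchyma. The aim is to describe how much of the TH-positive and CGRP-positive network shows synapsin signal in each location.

1. Validate the three antibodies in this tissue, then read their overlap in the usual way. Staining quality matters most here. Include a known positive tissue, single stains and samples without primary antibody to expose failed detection, bleed-through and nonspecific secondary binding.
2. Confirm what produces the synapsin signal. When fluorescence comes from systemic AAV9 carrying the hSyn1 promoter fragment, TH-positive and CGRP-positive axons in this depot can stay dark despite containing synapsin. That calls for EF1α and a pilot coverage check, as experience varies among labs. These samples are stained for the native protein, so no viral promoter stands between the axon and its signal. Proceed with ordinary immunostaining.
3. Cut pieces of similar thickness from matching parts of each pad. Innervation varies across the depot, and thickness affects antibody access.
4. Permeabilise and block, then incubate with primary antibodies from different host species. Follow with cross-adsorbed secondaries and thorough washes, so that each channel represents one protein.
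5. Check staining through the full depth. A bright surface with a dark centre suggests poor penetration or light loss, so extend incubation, clear the tissue or use thinner pieces.
6. Select fields using the TH and CGRP channels, and acquire channels sequentially at fixed settings. Choosing fields for bright synapsin would inflate the overlap.
7. Trace each class and divide its synapsin-positive length by its total length. Set the scoring rule beforehand, because synapsin is often concentrated in puncta. Keep bundles, vessels and parenchyma separate, since pooling could hide regional differences.
8. Summarise by mouse, because fields from one animal are not independent. Name the fibres by their markers, as some TH-positive axons in fat are sensory.

Report the result as the distribution of detectable synapsin 1. It answers the question as posed and needs no additional reporter.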